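Lake ecologists might reasonably expect that the methane production lost on adding BES, a methanogen inhibitor, equals the methanogens' share. In oxygenated water, though, BES can stimulate another source, possibly photosynthetic bacteria, and the share comes out too small. Differences isolate a process only when the treatment spares the other influences on the measurement.

**Worked case**

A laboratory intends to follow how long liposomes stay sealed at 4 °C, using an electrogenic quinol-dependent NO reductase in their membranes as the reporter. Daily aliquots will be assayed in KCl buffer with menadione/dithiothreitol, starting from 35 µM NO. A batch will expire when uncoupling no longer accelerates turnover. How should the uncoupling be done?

The gradient is being estimated by suppressing it, just as the methanogens were. An uncoupler that also hinders the reporter supplies a counterweight, like the extra methane. As the vesicles age, acceleration would vanish while some coupling remained, and their shelf life would be underestimated.

With this class of enzyme, the known offender is valinomycin, which can cut activity directly by around 30%, although the evidence is narrow. Before starting the series, assay each available ionophore and a solvent blank on detergent-solubilised reductase, where any slowing must be independent of a gradient. Adopt a protonophore that matches the blank, with 10 µM CCCP the first to try, and add no other ionophore. Each day, take the two slopes at an identical NO concentration within 5–10 µM, because inhibition by excess substrate can also shrink the uncoupled rate preferentially.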